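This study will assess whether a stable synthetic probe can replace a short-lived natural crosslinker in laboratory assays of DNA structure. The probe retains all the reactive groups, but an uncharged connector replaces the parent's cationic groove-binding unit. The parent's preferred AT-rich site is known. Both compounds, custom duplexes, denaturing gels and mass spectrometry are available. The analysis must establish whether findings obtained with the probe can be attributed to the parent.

The customary analysis compares yields at the parent's preferred site, which cannot distinguish lower reactivity from a changed target. The removed unit may both stabilize AT binding and exclude GC sites, so the probe could favor sequences the parent rejects. Because evidence for this is limited, reversal will be treated as a hypothesis.

Both agents will be tested under matched conditions on single-site duplexes bearing single and double GC replacements at central, reacting and flanking positions. Each agent's exposure will be set below saturation on its own best substrate.

The primary outcome will be the order of substrates within each agent, based on C/(C + U), where C and U are the crosslinked and uncrosslinked band intensities. Reacting bases will be identified by fragment analysis after heat depurination and piperidine cleavage, which can also reveal single-strand adducts. Intact mass will check adduct composition without resolving isomers.

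The probe will be accepted only if substrate order and reaction positions match across the panel, including the parent's disfavored sites.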